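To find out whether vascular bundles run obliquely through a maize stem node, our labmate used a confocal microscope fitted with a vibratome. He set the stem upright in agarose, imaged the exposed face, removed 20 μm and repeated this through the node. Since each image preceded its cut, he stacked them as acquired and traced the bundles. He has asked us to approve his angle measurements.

We cannot approve them yet. Imaging before cutting still permits tiny shifts that add up along one axis and make upright bundles slant. Totals of a few hundred microns are possible, judging from just one two-photon system, so his rig needs its own measurement.

He should surround a fresh node with fluorescent agarose spheres wide enough to cross several sections. Slices of a sphere share a lateral centre, so any apparent movement reveals misalignment. He can then estimate all plane offsets at once from matched centres by uncertainty-weighted least squares, pinning the first plane, and remove them before tracing.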